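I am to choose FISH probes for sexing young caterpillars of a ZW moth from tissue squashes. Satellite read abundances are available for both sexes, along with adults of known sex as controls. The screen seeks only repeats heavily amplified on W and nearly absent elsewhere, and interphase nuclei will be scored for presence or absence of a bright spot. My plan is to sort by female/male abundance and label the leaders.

Would sorting this way lose anything I need? It can when the aim is to tell Z from W on metaphase chromosomes. There, a repeat on different arms of the pair can be useful despite equal totals in the two sexes. A repeat with a strong W cluster can also be useful even though plentiful autosomal copies drag its ratio toward 1.

Neither would serve this assay. I cannot read chromosome arms in these nuclei, and both kinds of repeat would give signal in males. I want many copies on W and almost none anywhere else, which necessarily means far more female than male reads after allowing for library size. That is exactly what the ratio detects, so labelling unbiased families would waste probes.

The known-sex adults will provide the ordinary validation, with a spot expected in females and none in males. Any candidate that fails will be dropped. I will rank by ratio as planned and order the leading families that are abundant enough in females to give a bright signal.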